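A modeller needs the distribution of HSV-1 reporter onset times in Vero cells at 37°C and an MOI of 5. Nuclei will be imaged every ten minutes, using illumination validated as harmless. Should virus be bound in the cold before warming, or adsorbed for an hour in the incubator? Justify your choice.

Phototoxicity can be set aside because the illumination is validated. Both designs time a response from an upstream event, and variable steps in between can scatter responses however well that event is aligned. In HSV-1, such scatter probably arises largely in the nucleus. It spoils pooled samples meant to represent one stage, for which 39°C and an MOI near 20 are preferable.

Here, however, the distribution at a specified temperature and dose is the quantity wanted. Changing either would answer a different question.

Choose ordinary cold binding, because warm adsorption would add up to an hour of uncertainty to each cell's starting time. Bind at an MOI of 5 for one hour at 4°C, rocking every 15 minutes. Wash once with cold PBS, warm promptly to 37°C, and report the full spread.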